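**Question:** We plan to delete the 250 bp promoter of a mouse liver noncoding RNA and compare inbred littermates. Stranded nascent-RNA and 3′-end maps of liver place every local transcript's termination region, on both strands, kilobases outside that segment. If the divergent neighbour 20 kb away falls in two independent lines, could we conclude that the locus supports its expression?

**Best answer:** Any deletion invites the question of what else went with it, since functions that share DNA get lost together. At noncoding loci, the extra casualty can be a termination signal on either strand. A surviving, perhaps unannotated, promoter then sends RNA into a neighbour, even a divergent one, which may imitate lost regulation. That's why people inspect stranded coverage in both genotypes.

For this to happen, though, a transcript has to lose its end, and your maps put all the ends in DNA you're keeping. Go ahead with ordinary expression analysis. A reproducible fall would show that the locus supports the neighbour, whether through its RNA, its transcription or the promoter DNA itself.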